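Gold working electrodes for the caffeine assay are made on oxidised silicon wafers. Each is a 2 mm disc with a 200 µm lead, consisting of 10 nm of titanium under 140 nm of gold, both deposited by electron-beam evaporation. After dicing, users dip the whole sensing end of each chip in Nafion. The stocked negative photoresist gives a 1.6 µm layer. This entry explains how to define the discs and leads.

First consider how the material being patterned reaches the wafer. When Nafion is spun from dilute dispersion for liftoff, a thin dry film begins as tens of micrometres of liquid, which can cover shallow resist and dry into a single sheet. That job calls for starting with 15–20 µm resist. Here the patterned layers are evaporated and grow directly as solids, and the Nafion is applied after all resist has gone. The stocked resist, at about ten times the 150 nm metal stack, is suitable.

1. Clean the wafer and bake it dry, because grease and moisture weaken resist adhesion.
2. Spin the resist to 1.6 µm and soft-bake according to its data sheet. This leaves plenty of clearance above the metal.
3. Expose, post-bake and develop using the supplier's liftoff conditions. The resulting undercut shades the walls, separating metal in the openings from metal on top.
4. Inspect the openings and give them a brief oxygen plasma clean, since residue beneath an electrode can make it peel.
5. Evaporate 10 nm of titanium and then 140 nm of gold without breaking vacuum, so that the adhesion layer does not oxidise. Face the wafer squarely towards the source to limit wall coating, and keep it cool to preserve the undercut.
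6. Soak in the recommended remover with gentle agitation until the unwanted metal floats free. Keep the wafer wet, because flakes that dry onto it are hard to remove.
7. Rinse in fresh remover, isopropanol and deionised water to clear debris, then dry with nitrogen.
8. Examine the edges under a microscope, confirm a step near 150 nm, and probe for continuity and shorts. These checks catch faults before dicing. If edges are ragged, check the undercut and deposition angle, which are the usual causes.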